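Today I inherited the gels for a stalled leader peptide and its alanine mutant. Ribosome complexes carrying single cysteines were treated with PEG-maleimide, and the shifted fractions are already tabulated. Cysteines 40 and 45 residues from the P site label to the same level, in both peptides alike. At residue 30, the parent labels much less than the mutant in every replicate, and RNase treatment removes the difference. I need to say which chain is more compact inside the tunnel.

Raw labelling can mislead when constructs level off at different values outside the ribosome, since a low ceiling then passes for burial. Do these? No, positions 40 and 45 show one shared plateau. Dividing both profiles by that number would leave their order unchanged, so I can compare the fractions directly.

The parent is better protected at residue 30, and release confirms that this depends on the ribosome. I will report that the parent is the more compact chain, with more residues held inside the tunnel.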